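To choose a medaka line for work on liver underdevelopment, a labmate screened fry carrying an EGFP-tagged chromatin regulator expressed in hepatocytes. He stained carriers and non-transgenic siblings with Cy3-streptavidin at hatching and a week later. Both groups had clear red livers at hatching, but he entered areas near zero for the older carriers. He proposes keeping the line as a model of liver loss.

Those zeros could describe livers that are present but unstained. Streptavidin detects cellular biotin, and disturbed hepatocytes can lose the signal, as happens in zebrafish overexpressing UHRF1. He should look for green liver in the older carriers. Next, he should trace carrier hatchlings in both channels and confirm that the EGFP-to-Cy3 area ratio stays near one across sizes. If it does, he can measure carriers by EGFP and siblings by Cy3. Otherwise, he needs sections. Agreement in older medaka is only assumed, so some also need an anatomical check.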